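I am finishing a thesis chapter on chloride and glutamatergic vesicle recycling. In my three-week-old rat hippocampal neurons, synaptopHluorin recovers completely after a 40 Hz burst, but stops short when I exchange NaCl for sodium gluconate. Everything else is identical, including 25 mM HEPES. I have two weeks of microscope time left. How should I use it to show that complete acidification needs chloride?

Spend it finding out whether the shortfall survives other recipes. Removing chloride can let internalised buffer dictate final vesicle pH, so identical HEPES cannot secure your claim.

In week one, compare chloride, gluconate and non-buffering methanesulfonate, using 5 and 25 mM HEPES for each. In week two, repeat these with a fast pH 5.25 quench after the burst, and fit the protected fluorescence decay.

Expect low HEPES or methanesulfonate to permit complete but still slow acidification, though the evidence is slim. If so, argue that chloride hastens acidification and that buffering accounts for the shortfall.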